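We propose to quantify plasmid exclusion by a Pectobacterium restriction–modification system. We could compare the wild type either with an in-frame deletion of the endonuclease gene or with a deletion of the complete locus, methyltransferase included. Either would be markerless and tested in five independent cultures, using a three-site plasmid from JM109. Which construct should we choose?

Review: Many would fear cleavage of an unprotected chromosome, but neither construct retains the endonuclease.

The real difficulty is an assay that reports success without revealing the means, so that compensation passes for lack of effect. A clumsy mouse can match a healthy one's time on a beam by crawling.

The complete deletion may compensate too. Removing the methyltransferase can lift repression of a nuclease that targets methylated DNA, including JM109's. You would then mistake an exchange of barriers for weak restriction.

Choose the endonuclease deletion, which preserves methylation, and report its transformants per microgram relative to wild type. If you also build the larger deletion, compare plasmid from that strain, the wild type and E. coli, and restore the methyltransferase beside an empty-vector control. A released nuclease should penalise the latter two preparations, and restoration should ease the penalty.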